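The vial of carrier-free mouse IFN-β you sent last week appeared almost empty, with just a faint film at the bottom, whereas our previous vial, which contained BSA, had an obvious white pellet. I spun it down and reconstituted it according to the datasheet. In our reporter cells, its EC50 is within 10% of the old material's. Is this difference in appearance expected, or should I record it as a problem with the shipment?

This is expected, and there is no need to record it as a shipment problem. The white pellet in your previous vial was almost entirely BSA and any buffer salts. A few micrograms of carrier-free protein often dries to a faint film or is invisible. An EC50 within 10% of the old material's is well within normal assay variation, and shows that you recovered the expected activity. Just note the lot number, appearance and EC50 comparison, and carry on using it.

The practical difference is that carrier-free IFN-β is more easily lost to tube walls and tips, especially when dilute. Keep the stock at the concentration recommended on the datasheet, and make further dilutions in buffer containing 0.1% low-endotoxin BSA or in serum-containing medium. If your application must remain free of carrier, use low-binding polypropylene tubes and dilute immediately before use.

If you haven't already, divide the stock into single-use aliquots, ideally at least 10 to 20 µL each, and store them at −80°C unless the datasheet says otherwise. It is worth reserving a couple as a reference for testing the next lot.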